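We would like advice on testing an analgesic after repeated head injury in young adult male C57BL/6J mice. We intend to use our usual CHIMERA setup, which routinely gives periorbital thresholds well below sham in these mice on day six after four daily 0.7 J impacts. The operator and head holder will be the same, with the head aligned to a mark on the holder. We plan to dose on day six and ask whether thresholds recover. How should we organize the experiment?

Keep your injury procedure exactly as it is. Head placement becomes a concern when a lab infers allodynia from matching energy, impact count and righting time. Impacts about 5 mm forward of bregma delay righting much as bregma impacts do, yet leave day-six thresholds near sham. You already have the direct evidence that those checks cannot provide, because your setup lowers periorbital thresholds in the same kind of mice on the day you will test. Moving the head or running a site comparison would add nothing you need.

Randomize animals to four groups: sham with vehicle, sham with drug, injury with vehicle and injury with drug. Choose group sizes from the variability of your own thresholds and the smallest recovery you would care about. Match anesthesia across groups, habituate the mice, and take baseline readings. On day six, have a blinded tester measure before dosing and again when the drug should be active.

Estimate the drug-versus-vehicle difference in injured mice with a confidence interval, using the sham groups to show any general effect on responding. Proceed on your established protocol.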